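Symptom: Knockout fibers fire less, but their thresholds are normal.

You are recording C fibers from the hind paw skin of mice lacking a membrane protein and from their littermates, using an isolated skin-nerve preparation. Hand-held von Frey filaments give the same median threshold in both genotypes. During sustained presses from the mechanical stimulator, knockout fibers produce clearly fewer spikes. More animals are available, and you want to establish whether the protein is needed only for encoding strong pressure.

Likely cause: The thresholds may differ by an amount the filaments cannot resolve. Each reading is rounded up to the next filament, which is often 1.5 to 2.5 times stronger than the last. If your set jumps from 6 to 10 mN, fibers with thresholds of 6.3 and 9.5 mN both score 10. Medians easily coincide, and hand application adds noise. Your firing assay may simply be the more sensitive test.

Remedy: Remeasure threshold with a continuous force ramp before claiming selectivity.

1. Center a feedback-controlled probe on the most sensitive point of the receptive field.
2. Try 0 to 100 mN over 10 seconds in pilot fibers. Adjust the range, and slow the ramp if spikes begin almost at once. Then fix the rate and tip for both genotypes.
3. Read the measured force at the first evoked spike. For a linear ramp from zero, this is approximately ramp rate × (spike latency − conduction delay). Keep silent fibers in the analysis as having thresholds above the maximum.
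4. Measure firing separately with 10-second steps from 2 to 150 mN.
5. Report the knockout-to-control threshold ratio and its confidence interval for each fiber class. Call threshold preserved only if the interval excludes a meaningful shift.

Verification: A raised threshold should leave fewer fibers responding to the weakest steps. Also plot firing against force minus each fiber's threshold. Curves that converge suggest that threshold explains the deficit, whereas a remaining slope difference suggests lower gain.

Cautions: Never pool ramp and filament values, since contact area and loading rate differ. Slow ramps may not suit rapidly adapting fibers. Evidence for the ramp's greater sensitivity is indirect, so check by using both methods on the same fibers. Until you have new recordings, report that firing fell, that filaments detected no threshold change, and that an effect on threshold remains unresolved.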